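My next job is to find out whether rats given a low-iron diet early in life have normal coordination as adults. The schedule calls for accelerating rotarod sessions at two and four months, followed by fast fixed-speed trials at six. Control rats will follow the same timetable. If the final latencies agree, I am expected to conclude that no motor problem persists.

These rats will know the rod well. That bothers me, because experienced Pgc1α SINE knockout mice match equally trained controls at every fixed speed while remaining impaired on an unfamiliar reversing rod. The same pattern is unproven in rats, but the mouse procedure gives me a starting point: two trials, 10 rpm, a reversal about every 15 seconds, and a 5-minute limit each. I'll check on spare controls that this is hard but manageable. Any null will go out with the session history, and I'll withhold "normal coordination" until the rats pass the new task too.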